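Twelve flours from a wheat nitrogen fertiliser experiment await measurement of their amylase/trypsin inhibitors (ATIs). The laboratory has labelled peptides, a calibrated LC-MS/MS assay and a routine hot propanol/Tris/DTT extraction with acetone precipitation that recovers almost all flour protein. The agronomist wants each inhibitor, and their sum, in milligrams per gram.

Start from the signal. Calibrated peptide ratios give n, the nanomoles of an inhibitor in the whole extract. For molecular mass M in kDa and flour mass w in mg, measured content is nM/w mg/g.

This equals r × C, where C is true content and r is the fraction successfully extracted, retained and digested. Labelled peptides cancel ion suppression but leave r untouched. The measured total is therefore Σ(r × C), with a separate r for every inhibitor.

Bulk yield barely constrains r. If ATIs were 3% of protein, losing a third would cost just one percentage point.

Hence the solvent must suit the ATIs themselves, which are salt-soluble. Extract 50 mg flour twice in 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8, 30 minutes, room temperature), then pool, dry and prepare the digest. Expect the propanol route to lower r for 0.19, 0.53 and the amylase/subtilisin inhibitor WASI without raising it for CM types, so its sum is smaller.

Because laboratories report differing outcomes, process replicate portions both ways. Dividing the results cancels C and gives each inhibitor's relative recovery.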